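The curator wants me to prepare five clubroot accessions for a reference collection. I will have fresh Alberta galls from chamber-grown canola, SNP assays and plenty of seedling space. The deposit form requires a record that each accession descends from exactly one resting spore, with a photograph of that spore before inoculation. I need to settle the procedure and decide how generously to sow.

The standard procedure is to put one spore on one seedling, and its weakness is that most of the plants may never develop galls. When the goal is simply a uniform isolate, that waste is a good reason to try one washed host cell instead. From fresh Alberta galls like these, a cell's spores establish about nine times in ten and usually give a nearly pure isolate.

The deposit form settles the matter, however. It asks for descent from exactly one spore, and a cell contains about 1,000–9,000. Even a spotless SNP profile could not show that only one of them founded the isolate. The extra seedlings are therefore a necessary cost, and I have room for them.

I will dilute the suspension, confirm and photograph one spore per droplet, and inoculate separately potted seedlings, sowing many times more than five. Single-spore isolates can still turn out mixed, so each will be screened at markers showing both alleles in the parent. I am going ahead with single spores and depositing five that pass.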